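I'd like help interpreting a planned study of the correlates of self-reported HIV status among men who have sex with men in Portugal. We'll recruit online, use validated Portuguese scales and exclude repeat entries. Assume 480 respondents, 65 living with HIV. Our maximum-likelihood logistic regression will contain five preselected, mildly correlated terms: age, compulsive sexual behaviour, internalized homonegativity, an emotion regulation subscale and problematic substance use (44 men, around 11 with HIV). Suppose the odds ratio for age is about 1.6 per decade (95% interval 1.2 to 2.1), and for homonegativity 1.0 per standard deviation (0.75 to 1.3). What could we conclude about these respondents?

With 65 cases, small-sample inflation is worth considering, but you have 13 events per preselected term and little collinearity. Even the sparsest predictor, substance use, splits into about 11 men with HIV and 33 without, which is far from separation. Any inflation should be roughly a few percent of the coefficients, too little to change either reading.

The comparison group also differs in including untested men and those who withhold a diagnosis. That error needn't cancel, since younger men have had fewer chances to test and homonegativity may discourage testing and disclosure. Erasing the age gradient would take many hidden infections concentrated among the young, which is unlikely. A few could mask a weak homonegativity association with actual infection, but your stated outcome is reported status.

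You could therefore conclude that, among these respondents and holding the other terms fixed, the odds of reporting HIV are about 60% higher per decade of age, plausibly 20% to 110%. That fits accumulated exposure and long survival on treatment, and doesn't show that older men currently acquire HIV faster. Homonegativity shows no evident adjusted association, although odds 25% lower to 30% higher per standard deviation remain compatible with the data. Neither estimate establishes causation or represents all Portuguese men who have sex with men.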